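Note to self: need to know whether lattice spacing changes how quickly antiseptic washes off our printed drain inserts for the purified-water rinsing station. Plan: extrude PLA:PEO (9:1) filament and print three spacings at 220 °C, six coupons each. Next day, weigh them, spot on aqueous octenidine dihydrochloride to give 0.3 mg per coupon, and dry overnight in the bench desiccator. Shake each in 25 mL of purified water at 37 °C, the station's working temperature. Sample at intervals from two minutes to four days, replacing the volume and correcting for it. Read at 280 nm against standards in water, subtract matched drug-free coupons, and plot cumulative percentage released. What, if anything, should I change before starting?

Complete release of 0.3 mg into 25 mL gives 12 micrograms per millilitre, which should be comfortably readable at 280 nm and far below octenidine's solubility. Neither detection nor saturation looks troublesome.

The PEO makes the coupons wettable, but it also swells and dissolves, so the spotting water may carry some drug into the struts. That belongs to the insert's real behaviour. Leached polymer and products of printing at 220 °C might absorb or scatter light, but drug-free coupons of each spacing should account for them. Overnight drying should lose nothing, since the salt is not volatile.

Hot processing can also create acid end groups on PLA, and octenidine is doubly positive. Purified water offers almost no competing ions, so some drug could remain bound and the curves could level off early. Should I add salt? The station itself uses purified water at this temperature, so any such retention would occur in service too. Buffer would answer a different question. The temperature is also below PLA's usual softening range, so I expect the lattices to hold their shape.

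The vessel is another matter, because its wall offers a binding surface unrelated to the insert. Glass could take up a cationic surfactant, although at this dose I expect a modest loss shared by all three spacings.

Spotting is the step that could differ systematically. A wider lattice may let more solution through onto whatever supports it during drying. A smaller delivered dose would then resemble stronger retention if I divided everything by the nominal 0.3 mg, and the curves alone could not separate the two.

I will run the plan in purified water as written, with one addition. At the end I will extract each coupon and its blank in acidified ethanol, read against matching standards, and express release relative to the total recovered. I am fairly confident that this will give a fair comparison of spacings.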